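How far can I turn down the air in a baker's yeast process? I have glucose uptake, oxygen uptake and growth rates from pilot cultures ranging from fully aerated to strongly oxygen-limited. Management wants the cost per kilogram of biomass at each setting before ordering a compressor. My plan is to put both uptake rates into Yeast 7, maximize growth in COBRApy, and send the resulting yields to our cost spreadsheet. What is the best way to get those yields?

Block reaction r_1117 in every condition before exporting any yields: `model.reactions.get_by_id("r_1117").bounds = (0, 0)`.

This mitochondrial aspartate transport reaction lacks known literature support. It is assigned to Agc1, whose documented jobs are glutamate transport and aspartate-glutamate exchange, so leave the real exchanger alone. With r_1117 open, the optimizer runs a loop that probably provides energy without respiration. Even with both uptakes constrained, growth comes out too high when glucose is plentiful relative to oxygen. Low aeration would look misleadingly economical, and you could buy too small a compressor.

Then work through the following steps.

1. Fix glucose exchange (r_1714) and oxygen exchange (r_1992) at each setting's measured rates, using negative values for uptake.

2. Maximize growth with the transporter open and closed. Plot predicted minus measured growth against the glucose-to-oxygen uptake ratio. Closing it should lower the high-ratio errors and hardly affect good predictions. Agreement at full aeration cannot validate the low-air settings.

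3. If growth is still too high, lock the worst condition at its optimal growth and minimize summed absolute fluxes, which `cobra.flux_analysis.pfba(model)` does. Inspect unusually large exchanges and internal fluxes that dwarf substrate uptake. Loops that persist are probably contributing to growth.

4. Look up the documented function of the protein behind each loop reaction. Close unsupported reactions one by one, recalculating all settings each time.

5. Leave ATP maintenance and rescaling until this is done, because neither removes a network error. Examine slope and residuals too, since well-correlated predictions can still have the wrong scale.

6. Divide corrected growth, per hour, by the magnitude of glucose uptake in grams per gram dry weight per hour. That is your yield. Compare it with the pilot yields before costing.

Do not extend the curve to zero oxygen, where this fix is untested, and repeat the comparison if you switch model releases.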